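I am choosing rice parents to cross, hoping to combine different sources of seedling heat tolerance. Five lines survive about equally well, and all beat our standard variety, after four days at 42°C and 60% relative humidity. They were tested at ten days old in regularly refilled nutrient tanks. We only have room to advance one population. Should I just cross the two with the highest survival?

First find out whether those two survive for the same reason. Prolonged heat at that humidity can desiccate shoots despite full tanks, so your best lines might all be water savers.

Retest the five and the standard at 60% and in nearly saturated air, which should improve survival even with less evaporative cooling. Pilot three- and four-day exposures so that differences remain visible. Use three independent repeats, about 50 seedlings per line and humidity, and ten recovery days.

At each humidity, subtract the standard's survival from each line's. A margin that largely disappears near saturation marks a likely water saver. A margin that holds suggests additional protection. Check these assignments against stomatal conductance, leaf water content over at least 36 hours, and leaf and solution temperatures, since the approach has little validation across varieties.

Then cross the best water saver with the line that keeps the largest margin in humid air, and screen progeny families at both humidities. Evaluate flowering and field performance separately, because transpirational cooling may matter more there.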